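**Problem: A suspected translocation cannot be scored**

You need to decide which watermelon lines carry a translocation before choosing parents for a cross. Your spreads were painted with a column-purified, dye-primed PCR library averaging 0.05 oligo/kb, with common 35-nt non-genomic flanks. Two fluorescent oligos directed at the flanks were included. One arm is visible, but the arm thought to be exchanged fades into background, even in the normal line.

Repaint with four secondary oligos, covering both flanks and their reverse complements, before calling any line. An arm you cannot see in the control cannot be traced to another chromosome.

**Likely cause:** Each strand of the PCR product hybridizes and exposes its own two flanks. Your current pair reaches only half of these, capping the average at three dyes per strand when five are possible. Oligo-poor regions suffer most.

**Remedy:** Use 33-mers that omit the two flank bases closest to the genomic segment, labelled at both ends to match the primers. Prepare a 10 µM premix of all four. Their ability to anneal to each other is no reason to drop any. Denature about 1 µL with 1 µL of probe in a total of 18–20 µL of hybridization mix, and leave it on the denatured slide overnight at 37°C.

**Before scoring:** The gain is not established for every preparation. Photograph the normal line with zero, two and four secondaries at matched exposure, and require a clear signal on the weak arm. Never interpret oligo-free repeats as missing segments.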